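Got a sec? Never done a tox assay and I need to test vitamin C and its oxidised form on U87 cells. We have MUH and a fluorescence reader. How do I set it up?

Assuming MUH is 4-methylumbelliferyl heptanoate, which live cells make fluorescent, try this:

1. Seed 5,000 cells in 100 µL per well in black 96-well plates overnight.
2. Prepare neutralised ascorbate fresh, and dissolve dehydroascorbic acid (DHA) immediately before dosing, since it degrades quickly. Check the medium's pH.
3. Treat triplicates for 48 hours with eight threefold dilutions from 10 mM. Include vehicle, cell-free compound blanks and a 0.1% Triton kill control.
4. Wash gently with PBS, since serum cleaves MUH and U87s detach easily.
5. Add 100 µL of 100 µg/mL MUH in PBS, diluted from DMSO stock. Incubate for 30 minutes at 37 °C, protected from light.
6. Read at 355/460 nm, subtract blanks and normalise to vehicle.
7. Count cells in parallel wells, or fix and stain the same wells with sulforhodamine B (needs absorbance). MUH measures esterase activity and may miss DHA's effect even when it detects ascorbate's. If only MUH stays flat, trust the counts or stain.

Use pyruvate-free medium, because pyruvate scavenges the peroxide driving ascorbate toxicity.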